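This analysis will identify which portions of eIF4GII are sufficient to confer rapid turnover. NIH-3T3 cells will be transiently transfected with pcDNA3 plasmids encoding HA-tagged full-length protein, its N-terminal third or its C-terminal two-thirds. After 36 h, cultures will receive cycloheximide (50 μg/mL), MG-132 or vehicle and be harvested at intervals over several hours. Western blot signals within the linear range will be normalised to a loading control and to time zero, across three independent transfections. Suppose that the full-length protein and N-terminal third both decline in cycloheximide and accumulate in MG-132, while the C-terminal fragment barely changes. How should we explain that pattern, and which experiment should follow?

I start with a cell that has been making tagged protein for a day or more. When cycloheximide arrives, translation stops within minutes, but its proteasomes keep working on the existing pool. With MG-132, synthesis initially continues while destruction slows. A short-lived protein should fall in the first case and rise in the second, just as the full-length protein and N-terminal third do.

I do wonder whether the cell is still healthy at harvest. Either drug can eventually trigger apoptosis, and caspases cleave eIF4G proteins, which could remove the HA-tagged band and mimic turnover. That would require substantial apoptosis within a few hours, which is unlikely in serum-fed NIH-3T3 cells. Caspases also cut within the C-terminal portion, which stays stable, and cleavage would not readily explain accumulation in MG-132.

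I also consider whether MG-132 stress raises expression from the plasmid's CMV promoter. It can, but all three constructs share that promoter, and it could not explain selective loss when translation is blocked. The two treatments therefore support each other.

I would conclude that the N-terminal third contains a determinant sufficient for rapid, proteasome-dependent turnover, and that the C-terminal two-thirds lacks a comparably active one. This does not yet establish ubiquitin dependence. Next I would fuse the N-terminal third, and overlapping pieces of it, to a stable reporter such as GFP, then repeat the chase against GFP alone, including cycloheximide plus MG-132 to show rescue directly. Finally, I would delete the smallest destabilising segment from full-length eIF4GII. Destabilisation of the reporter would show that the signal is transferable, and stabilisation of the deletion mutant would show that the intact protein needs it.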